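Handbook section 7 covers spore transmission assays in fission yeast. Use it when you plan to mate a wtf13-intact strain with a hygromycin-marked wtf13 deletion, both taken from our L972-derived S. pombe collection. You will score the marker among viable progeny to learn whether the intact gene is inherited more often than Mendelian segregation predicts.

1. Choose the exact two isolates you will mate. A shared pedigree does not guarantee identical wtf genes. Some L972 derivatives carry wtf18-2, a spontaneous antidote-only allele that suppresses wtf13, whereas reference wtf18 does not.

2. Rank the antidote-only paralogs by protein similarity to the wtf13 poison. Keep imperfect matches such as wtf18, because the ranking is only meant to find candidates.

3. Amplify wtf13 and the closest paralogs from both parents with unique flanking primers, and Sanger-sequence the whole genes. Unique flanks prevent confusion between family members. This step matters most, since spore counts cannot distinguish a fully suppressed driver from an inactive one.

4. Align the reads to the reference and to wtf13. Inspect the last exon for driver-like tracts, the number of seven-residue repeats and the C-terminal residues. Suppression by wtf18-2 depends on its exon 6 matching the driver's. Treat any unfamiliar variant as a suspect, because sequence alone does not settle its activity.

5. Delete wtf18-2 from every parent that has it, and remove any other suspected suppressor from both. The allele protects spores that inherit it. Expect about half of viable spores to carry wtf13 when both parents have wtf18-2, about three quarters when only the driver parent does, and nearly nine tenths once neither does. If both parents have reference alleles, use them as they are.

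6. Mate, sporulate and score. Transmission is the number of viable progeny with intact wtf13 divided by the total scored.

7. If transmission is near 50%, withhold the verdict of inactivity, since reference alleles or unscreened genes could also suppress a driver. Integrate a copy at ade6 in the divergent isolate S. kambucha, where wtf13 reaches nearly all viable spores, and judge drive against an empty-vector control in that background.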